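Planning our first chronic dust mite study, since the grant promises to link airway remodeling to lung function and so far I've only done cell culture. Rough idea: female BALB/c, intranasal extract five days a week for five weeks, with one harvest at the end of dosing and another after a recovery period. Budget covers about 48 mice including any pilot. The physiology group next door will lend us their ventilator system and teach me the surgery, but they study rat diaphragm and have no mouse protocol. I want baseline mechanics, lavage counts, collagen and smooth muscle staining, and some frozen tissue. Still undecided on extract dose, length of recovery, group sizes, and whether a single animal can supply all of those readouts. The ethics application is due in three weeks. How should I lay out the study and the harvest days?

I'd run four groups of ten (saline and dust mite, each harvested 24 hours after the last dose and after four weeks of recovery), leaving eight for a pilot. By four weeks, eosinophilia has largely subsided while remodeling generally persists. Give 25 µg of extract protein in 25 µL under light isoflurane, starting at about eight weeks old. Buy one lot for everything, since allergen and endotoxin content vary.

Make compliance from full-range pressure-volume loops, starting from degassed lungs, your primary outcome. It can fall by a third while oscillation measurements and ordinary partial loops look nearly normal, probably because degassing gives every lung the same starting volume.

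Check this week that the borrowed system can run these loops and has a mouse module, because rat hardware may not resolve mouse volumes. Learn cannulation on surplus cadavers, then rehearse the full harvest on four saline and four dust mite pilot mice dosed for two weeks, enough to check eosinophilia, the compliance deficit and section quality after degassing.

One animal can supply every readout. Anesthetize with ketamine/xylazine (about 100/10 mg/kg), tie in an 18 or 20 gauge cannula, and ventilate at 10 mL/kg, 150 breaths/min and PEEP 3 cmH2O. Give two deep inflations, then collect three sets of oscillation measurements and partial loops. Degas last, under deep anesthesia, since it is terminal (five minutes of pure oxygen, then five with the airway occluded). Inflate slowly to 40 cmH2O, deflate to −10, and take the deflation slope at about 3 to 7 cmH2O. Exsanguinate, lavage gently three times with 0.5 mL PBS, then tie off and freeze the right lobes. Inflate the left lung with formalin at 25 cmH2O for picrosirius red and alpha smooth muscle actin staining, scored blind and normalized to basement membrane length.

Allow 55 minutes per mouse and six or seven mice a day, with a colleague handling tissue and same-day cytospins. That means three days per time point, so stagger the dosing starts and mix treatments within each day.

Lower compliance may reflect airspace fluid and fades with recovery, so it doesn't prove remodeling. Little may remain at four weeks, and ten per group only detects differences of about 1.3 standard deviations. I'd therefore add nebulized methacholine (saline, then 3 to 50 mg/mL) before degassing if you can get a nebulizer and mechanics return to baseline afterward in the pilot. Put it in the ethics application now, along with degassing, a paralytic and heart rate monitoring, to avoid an amendment later.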